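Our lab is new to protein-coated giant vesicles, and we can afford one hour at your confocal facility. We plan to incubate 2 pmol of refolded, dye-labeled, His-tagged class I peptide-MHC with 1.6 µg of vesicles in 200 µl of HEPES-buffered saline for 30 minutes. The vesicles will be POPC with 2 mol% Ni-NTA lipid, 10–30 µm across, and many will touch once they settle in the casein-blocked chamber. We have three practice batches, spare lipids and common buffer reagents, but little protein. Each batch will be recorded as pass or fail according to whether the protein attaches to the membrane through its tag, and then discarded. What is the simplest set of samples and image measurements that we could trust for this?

Your obvious readout is a fluorescent ring, so first consider whether one should appear. At roughly 760 g/mol, 1.6 µg of lipid is 1.6/760 µmol, or 2.1 nmol. With 2% Ni-NTA and half facing outward, you have 2,100 × 0.02 × 0.5 = 21 pmol of sites for 2 pmol of protein. Capacity is ample, and the protein concentration, 2 pmol/200 µl = 10 nM, should give little background without washing.

A ring alone would not prove attachment through the tag, however. Misfolded protein, a hydrophobic label or leftover free dye could associate with the membrane, and casein on the glass does not exclude these. You therefore need a control that disables nickel binding.

Plain POPC vesicles would require another preparation and would change the surface charge. Imidazole needs concentrations high enough to disturb the osmotic balance. A few millimolar EDTA removes the nickel from the same batch with much less disturbance, and adding it before the protein avoids relying on slow release. Untagged protein would be stricter, but binding through scattered surface histidines is unlikely to give strong rings at 10 nM.

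Touching vesicles could also mislead you, because two adjacent membranes can look twice as bright, or dimmer if protein is excluded. Measuring only free edges avoids this. Folding and absolute protein density do not affect your pass criterion, so neither needs measuring.

I would split each batch into two 100 µl samples, pretreat one with 5 mM pH-adjusted EDTA for 30 minutes and the other with buffer, then give each 1 pmol of protein. Finish the incubations and settling before your booking, leaving 60/6 = 10 minutes per sample.

Choose about ten vesicles per sample in transmitted light, so that dark ones count too, and image their equators at identical, unsaturated settings. Measure free-edge intensity minus nearby solution background. Pass a batch if most vesicles have clear rings and the median falls by at least about 80% with EDTA, which is a practical cutoff to fix beforehand. I am fairly confident that you will see bright rings without EDTA and almost none with it.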